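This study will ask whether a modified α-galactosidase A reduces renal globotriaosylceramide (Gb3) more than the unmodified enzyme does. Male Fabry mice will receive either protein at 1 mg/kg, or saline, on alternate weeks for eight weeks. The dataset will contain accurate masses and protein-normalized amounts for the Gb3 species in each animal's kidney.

We will sum non-, mono- and di-hydroxylated Gb3 separately for each animal, and report each class and the total as percentages of saline controls. Under this regimen only the non-hydroxylated class falls appreciably, and about half of kidney Gb3 remains. Because the unchanged pool pulls treatment ratios toward one, similar totals will not be read as equivalence. Whether splitting distinguishes enzymes better is unproven. If the hydroxylated classes are substantial and unchanged, we will first try comparing the proteins on the non-hydroxylated sum, with the total reported beside it.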